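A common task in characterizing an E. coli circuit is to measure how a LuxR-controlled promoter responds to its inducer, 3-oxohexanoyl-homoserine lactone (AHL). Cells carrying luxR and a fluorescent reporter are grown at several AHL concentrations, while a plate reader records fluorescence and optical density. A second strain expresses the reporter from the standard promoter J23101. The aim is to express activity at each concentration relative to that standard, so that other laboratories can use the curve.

The reference culture must never contain both LuxR and AHL. Although J23101 is called constitutive, the two together can repress it, modestly between 10 nM and 1 μM and by perhaps three quarters near 20 μM. If the reference loses a fraction r of its activity, the ratio rises by 1/(1 − r). Treating both strains identically can therefore inflate results severalfold. Because r depends on dose, it also changes the curve's shape.

First, build the reference with the test construct's backbone, reporter, ribosome binding site and promoter–reporter junction. Preferably include the same LuxR cassette in the same position, since its burden can lower reporter output.

Second, give the test strain its AHL series and give the reference solvent alone. Where AHL cannot be avoided, omit LuxR from the reference and measure the cassette's burden separately.

Third, subtract backgrounds from fluorescence F and optical density OD. Calculate S = (dF/dt)/OD and average it over exponential growth.

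Fourth, calculate Relative Promoter Units as RPU = S(test at each dose)/S(reference without activated LuxR). Use one denominator throughout, and report the reference's LuxR and AHL status.

Finally, run a diagnostic. Measure J23101 with and without LuxR, each with and without the working AHL dose. In the LuxR strain, r = 1 − S(with AHL)/S(without AHL). A drop that requires both components, while an unaffected promoter such as PlacIQ holds steady, indicates specific repression. If both promoters fall, suspect a global effect. Normal growth excludes neither repression nor burden. Apply this check to any J23101, J23102 or J23104 elsewhere in the circuit, including one driving luxR, as all three are susceptible.

The evidence for this repression is narrow, covering TOP10 cells with abundant LuxR and a low-copy red reporter, and the mechanism is unknown. Measure its size locally instead of borrowing a correction factor.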